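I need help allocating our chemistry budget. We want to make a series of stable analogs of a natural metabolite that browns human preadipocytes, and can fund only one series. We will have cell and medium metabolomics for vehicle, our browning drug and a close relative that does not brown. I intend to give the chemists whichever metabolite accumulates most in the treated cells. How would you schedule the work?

Hold synthesis until you have tested the metabolites changed, up or down, by your browning drug but not its relative. In human preadipocytes, a metabolite can drop inside treated cells, rise in the medium and still reproduce browning when added. Choosing the largest accumulation could therefore spend your budget on an inactive parent. Check each candidate in the raw medium files, because intensity cutoffs discard faint, real peaks. Titrate the candidates against vehicle and a positive control, then give the chemists the one that browns best while preserving viability.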